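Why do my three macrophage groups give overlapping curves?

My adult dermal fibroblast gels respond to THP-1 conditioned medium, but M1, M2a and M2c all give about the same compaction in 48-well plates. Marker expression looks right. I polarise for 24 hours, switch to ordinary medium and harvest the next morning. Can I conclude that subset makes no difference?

The usual first move is adding replicates, but those cannot recover cytokines you aspirated. M1 cells release TNF-α, IL-1β and IL-18 early, so your medium switch may have removed the contrast. Support for this is limited, so verify it by assaying both harvests.

Then spike fresh medium with recombinant factors matching each subset's 0–24 hour secretions. Exclude the polarising agents, since LPS/IFN-γ independently affects compaction. With serum held constant, test whether spiked medium plus agents mimics the original early harvest. If it does, spiked media alone give your comparison. Otherwise, revisit the factors and doses.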